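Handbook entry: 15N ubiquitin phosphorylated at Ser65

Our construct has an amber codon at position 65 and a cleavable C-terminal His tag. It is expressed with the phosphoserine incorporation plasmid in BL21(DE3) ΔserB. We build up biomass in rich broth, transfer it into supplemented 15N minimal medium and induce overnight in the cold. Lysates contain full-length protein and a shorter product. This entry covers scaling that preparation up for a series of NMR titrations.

The two products arise because phosphoserine tRNA competes with release factor 1 (RF1) at the amber codon, so each chain either continues or stops. In hosts lacking RF1, failures become full-length proteins with a wrong residue, which makes dense labelling cultures unreliable. BL21(DE3) ΔserB retains RF1, so its failures are mostly truncations. Scale up the existing procedure.

1. Grow the biomass in rich broth, because this stage consumes no isotope.
2. Pellet gently and resuspend in labelled minimal medium. Keep a labelled supplement that supplies serine, which ΔserB cells need.
3. Let the cells recover, then induce cold as before. Keep the same ratio of culture to flask volume so that aeration stays similar.
4. Purify on nickel resin. Truncated chains never acquire the C-terminal tag and wash through.
5. Run the routine Phos-tag gel and intact mass check. Phosphate can still be removed after translation, leaving a species 80 Da lighter.

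There is no reason to buy complete labelled medium for the whole culture.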